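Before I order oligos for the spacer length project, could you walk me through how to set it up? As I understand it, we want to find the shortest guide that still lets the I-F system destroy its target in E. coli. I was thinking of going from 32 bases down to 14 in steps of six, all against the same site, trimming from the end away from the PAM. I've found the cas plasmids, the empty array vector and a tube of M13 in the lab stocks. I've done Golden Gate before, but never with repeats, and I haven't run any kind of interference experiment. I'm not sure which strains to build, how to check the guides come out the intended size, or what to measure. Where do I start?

Start by getting the 32-base guide working in a plasmid transformation assay. I-F Cascade can suppress M13 without Cas2/3, so plaques could pass a short guide that binds but never triggers destruction. Use BL21-AI for T7-driven cas plasmids. Clone a protospacer into a compatible multicopy plasmid, with CC immediately 5' on the strand matching the guide.

Build strains with a 32, 26, 20, 14 or non-targeting spacer, each with and without Cas2/3. If the vector already supplies both repeats, order just spacers with matching overhangs, then phosphorylate, anneal, assemble and sequence.

Transform with target or empty plasmid, plate tenfold dilutions with inducer and all antibiotics, and grow overnight at 37 degrees. Divide empty by target colonies per microgram, using three independent cultures. Cascade alone partly interferes here too, so credit only the excess to Cas2/3. Even 26 may lose that excess.

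Check guide sizes by northern blot, probing the shared 14 bases. Finally, retest your shortest active guide with nuclease-dead Cas2/3, since protection alone doesn't prove destruction.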